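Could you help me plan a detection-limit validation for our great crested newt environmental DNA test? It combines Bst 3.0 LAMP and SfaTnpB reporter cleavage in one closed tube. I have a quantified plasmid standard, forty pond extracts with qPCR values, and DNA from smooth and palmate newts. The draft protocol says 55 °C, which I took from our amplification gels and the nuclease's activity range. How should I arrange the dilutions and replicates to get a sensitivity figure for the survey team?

Reselect the temperature first, searching below 55 °C with fluorescence as your readout. SfaTnpB tolerates 55 °C alone, yet the combined reaction can give no signal there, so you could spend your extracts validating a test that barely works. Gels reward DNA yield, whereas one activated nuclease cleaves many reporters and needs little product.

1. Run the full mix at 42, 44, 46, 48, 50, 52 and 54 °C, using about 1,000 plasmid copies and no-template controls at each setting. Rank by signal above control, and keep bright conditions even if they show no ladder.

2. Give the nuclease equal portions of heat-inactivated amplicon with primers, with polymerase, with both and with neither. This reveals whether your LAMP components inhibit cleavage.

3. If they do, titrate them down. Start with primers at a third of their present concentration, and dilute polymerase and the remaining LAMP reagents by about 30%. Hold nuclease at 250 nM, guide at 750 nM and reporter at 250 nM.

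4. Repeat the cooler temperatures with that mix, diluting plasmid to a few copies per microlitre. At a fixed read time, choose the setting that consistently detects the lowest input with negative controls. Break ties by brightness, and widen the range if an end wins. I would expect about 48 °C for 40 minutes, but that guidance rests on limited optimisation, and settings below 46 °C are exploratory.

5. Compare the chosen conditions with qPCR on your pond extracts and both other newts, since cooler incubation may allow more mispriming.

6. Lock the protocol and measure the detection limit. Spike negative pond extract with twofold dilutions around the apparent endpoint, run about twenty replicates per level over several days with blanks, and report the lowest concentration detected at least 95% of the time.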